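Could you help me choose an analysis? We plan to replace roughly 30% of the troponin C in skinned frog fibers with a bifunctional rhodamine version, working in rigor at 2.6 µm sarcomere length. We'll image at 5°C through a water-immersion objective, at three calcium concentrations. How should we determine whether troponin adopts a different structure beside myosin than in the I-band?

Start with the route your probe takes. It has to diffuse into two compartments of unequal crowding, and the denser compartment may admit less even when it offers identical sites. Something comparable happens within single proteins, where peroxide bonds surface cysteines readily but largely misses internal ones, probably for lack of a way in.

For you, the interior is the region where thick and thin filaments are locked together. If it takes up less troponin C, you might credit myosin with changing the probe's fluorescence when there is simply less probe present.

Rabbit psoas exchanged in rigor can indeed be brighter in the I-band, with accessibility the likely explanation. The evidence across labs is inconsistent, so treat this as something to test in frog. Note the sarcomere length during exchange, measure your point spread function, and see whether a blurred model with separate regional densities beats a uniform one.

For structure, use orientation. Excite and detect both parallel and perpendicular to the fiber, and derive the order parameter P2, which is normalized for brightness. Fit it by region, weighting the blur by label density. Before interpreting calcium effects, check relaxed fibers, where P2 should be flat however striped the image looks.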